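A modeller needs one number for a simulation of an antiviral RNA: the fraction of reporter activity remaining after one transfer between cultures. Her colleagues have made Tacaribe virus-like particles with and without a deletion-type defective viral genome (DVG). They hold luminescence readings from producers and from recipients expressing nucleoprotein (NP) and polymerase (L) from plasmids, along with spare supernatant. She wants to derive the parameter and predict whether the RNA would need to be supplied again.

Using the existing recipient ratio could put the parameter near one and wrongly predict that inhibition ends at transfer.

To see why, write the signal as S = B + F(m, d, h), where B is background, m is delivered minigenome, d is delivered DVG and h is available NP and L. The required fraction is

R = (S with DVG − B) / (S without DVG − B).

As an illustration, suppose that with scarce machinery F = k × m × c, where k is a constant and c is the fraction of activity surviving competition. Then R = (m with DVG / m without DVG) × c. Abundant machinery can push c toward one, while amplification to a plateau can remove the dependence on m. R then approaches one even though less minigenome arrived. The parameter should therefore come from untransfected recipients, as follows.

1. Preserve competition in producers. Titrate for ample minigenome and limiting NP and L, verifying that halving both proteins' plasmids reduces signal.
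2. Use a bright nanoluciferase minigenome of roughly natural segment length, also encoding glycoprotein and matrix protein. Short reporters can miss inhibition by longer DVGs.
3. Transfer each 72-hour supernatant to untransfected and supplemented recipients, and read after another 72 hours.
4. Obtain B for each set using producers lacking L. Require the untransfected control to exceed it clearly and to decline with dilution. If helpers are indispensable, scale them by well area, titrate them and retest dilution.
5. Compute R separately for each set, and give the modeller the untransfected value if it passes those checks.
6. Quantify minigenome and DVG RNA in particles. R combines delivery and competition, so isolating c takes a further comparison at matched minigenome input.

Competition is a likely but unproven explanation, and the evidence for masking is narrow. Comparing the two values of R tests whether it occurs here.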